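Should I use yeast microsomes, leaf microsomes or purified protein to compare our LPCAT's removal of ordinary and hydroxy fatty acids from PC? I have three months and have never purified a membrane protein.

Use yeast microsomes. Leaf microsomes carry competing LPCATs and lipases, and purification could swallow all three months. Leaves are a good fallback if yeast expression fails, while purification can wait until you need absolute turnover numbers.

1. Express the enzyme in an ale1 knockout, which lacks most native LPCAT activity, alongside an empty vector. Allow a month to make microsomes, freeze aliquots at −80 °C and confirm forward activity with lyso-PC and oleoyl-CoA.

2. Order or make PCs with labelled oleate or hydroxy acid at sn-2 and matching sn-1 chains. Start now, because the hydroxy substrate is your likeliest delay.

3. Try 50 µg protein, 10 nmol PC, 1 mM CoA and 1 mg fatty acid-free BSA in 100 µL at pH 7.2 and 30 °C. Include about 0.2 mM unlabelled oleoyl-CoA to reacylate the lyso-PC.

4. Sample over 5 to 60 minutes to find the linear range. Count PC, free fatty acid (chloroform phase) and acyl-CoA (aqueous phase and precipitated BSA). Calculate transfer as acyl-CoA plus free acid, minus the vector control. Yeast thioesterases rapidly hydrolyse ricinoleoyl-CoA despite BSA and unlabelled oleoyl-CoA, so acyl-CoA alone can invert the apparent selectivity.

5. To rule out phospholipase activity, check that the CoA scavenger DTNB, in excess over thiols, stops release. Simply omitting CoA leaves some regenerated from acyl-CoA.

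6. Compare the PCs separately and as an equimolar mixture, using three independent microsome preparations.

Check recovery of both acyl-CoAs first, and their stability with vector microsomes, since the hydroxy species is more polar and unequal losses can look like selectivity.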